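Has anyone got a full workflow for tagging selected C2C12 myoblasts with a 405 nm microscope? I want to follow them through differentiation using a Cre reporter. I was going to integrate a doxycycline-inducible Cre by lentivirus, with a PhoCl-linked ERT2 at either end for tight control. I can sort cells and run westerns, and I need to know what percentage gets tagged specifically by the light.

Change the layout first. Cre enclosed on both sides can photoconvert yet fail to recombine under stable, inducible expression. The need for two successful cleavages is one possible cause, though that is unsettled.

1. Build Cre-PhoCl-ERT2-linker-ERT2. Include all of Cre, with its first 16 residues and a free N-terminus, and use a flexible glycine-serine linker about seven residues long. The second ERT2 reduces the heavy leak of a single copy without demanding another cut.
2. Confirm that both ERT2 copies are present after integration, because lentiviruses can delete repeats. A transposon is an alternative.
3. Induce and sort low and high expressers by green fluorescence. Introduce the reporter afterwards to avoid switching it during this induction.
4. Titrate doxycycline from around 2-10 nM for 24 hours, then wash. More expression raises recombination in darkness as well as in light.
5. Illuminate without delay, as the protein is gone in about a day. Begin with three 30-second pulses at 0.5 mW/mm², spaced by four hours. Adjust using green-to-red conversion, imaged immediately because the red fades in minutes. Stay with 405 nm rather than two-photon light at 805-820 nm.
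6. Wait five to six days, since early readings understate leak. Measure the switched fraction in untreated (U), light-only, doxycycline-only (D) and doubly treated (B) wells.
7. Calculate (B − U)/(D − U), and pick the best ratio that tags enough myoblasts. Provided light alone matches U, B − D estimates the fraction tagged by light release. In high expressers, background can be about half the illuminated signal.
8. Trust reporter switching over colour change or tamoxifen-driven nuclear entry. If nothing switches, test the reporter with constitutive Cre. On Cre blots of nuclear and cytoplasmic fractions, intact nuclear fusion near 137 kDa indicates leak, while a smaller nuclear band after light indicates release.

The evidence behind this is narrow, so retune for your myoblasts and reporter. The flanked version might work at other expression levels, and this advice does not extend to split Cre.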